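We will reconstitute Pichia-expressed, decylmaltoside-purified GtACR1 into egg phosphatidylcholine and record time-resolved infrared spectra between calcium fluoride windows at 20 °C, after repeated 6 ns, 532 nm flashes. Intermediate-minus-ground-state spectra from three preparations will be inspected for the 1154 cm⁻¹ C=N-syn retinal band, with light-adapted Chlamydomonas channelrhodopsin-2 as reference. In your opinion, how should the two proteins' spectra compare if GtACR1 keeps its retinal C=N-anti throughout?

The comparison rests on the retinal C14–C15 stretch, which is sensitive to Schiff base geometry because it couples to the N–H bend much more strongly in the syn form. Light-adapted channelrhodopsin-2 populates a long-lived 13-cis, C=N-syn state, which supplies the 1154 cm⁻¹ marker.

A wrong conclusion could survive a good reference and three consistent preparations if GtACR1 formed syn retinal whose band was shifted or cancelled. The reference cannot reveal that, since it is a different protein. However, both contain the same protonated retinal Schiff base, and this mode is governed largely by local geometry. A shift of a few wavenumbers is plausible but would leave the band recognisable. Hiding it would take a much larger shift, or an opposing band of similar size and kinetics throughout the photocycle. Neither is likely for a substantial syn population, although a minor one could escape detection. Moreover, either would only conceal syn retinal, and so would not alter the prediction for a protein that stays anti.

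A practical concern is that 532 nm suits GtACR1, which absorbs near 515 nm, but lies on the weak red tail of dark-state channelrhodopsin-2, which peaks near 470 nm. This could weaken the reference signal considerably without moving its bands. The reference is therefore best adapted and excited with blue light, with a dark-state baseline retained so that persistent syn retinal does not subtract out.

If GtACR1 remains C=N-anti, its difference spectra should lack the 1154 cm⁻¹ syn band at every delay, even after repeated flashes, while channelrhodopsin-2 should show it, persisting to late times. GtACR1 should still display the usual signs of all-trans to 13-cis isomerisation, including ethylenic changes and negative fingerprint bands at roughly 1200 and 1235 cm⁻¹. A neighbouring all-trans bleach near 1165 cm⁻¹ should not be mistaken for the marker.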